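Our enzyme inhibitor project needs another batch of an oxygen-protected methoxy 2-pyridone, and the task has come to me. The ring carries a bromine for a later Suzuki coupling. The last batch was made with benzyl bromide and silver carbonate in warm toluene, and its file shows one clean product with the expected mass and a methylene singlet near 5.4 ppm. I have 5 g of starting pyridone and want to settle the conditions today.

I will keep the silver carbonate and toluene. A clean product from silver would make me suspect N-alkylation if the reagent were chloromethyl ethyl ether, which can reverse the usual selectivity, possibly through its oxocarbenium character. Benzyl bromide is an ordinary alkyl halide, so oxygen remains the expected site and I have no reason to switch to DIPEA in DMF. I will warm the mixture in the dark until TLC shows completion, filter off the silver salts, purify on silica and record the routine spectra before the coupling.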